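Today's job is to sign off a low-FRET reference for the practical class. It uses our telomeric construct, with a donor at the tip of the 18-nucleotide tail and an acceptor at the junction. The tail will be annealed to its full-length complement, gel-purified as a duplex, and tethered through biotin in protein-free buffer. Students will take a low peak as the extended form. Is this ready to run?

I'm reading overall shape from just two labeled points, which can mislead when an end is free to bend toward somewhere unlabeled. A POT1-bound overhang can do so, nearing the duplex while its junction signal understates the approach.

That requires a flexible tail, however, and mine will be completely base-paired. Eighteen base pairs make a rod about 6 nm long, far below the roughly 50 nm persistence length of duplex DNA. It cannot curl back on itself, so here the low peak does represent an extended segment.

I'll approve the single construct as written, and have the students collect their histograms with the usual background and leakage corrections.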